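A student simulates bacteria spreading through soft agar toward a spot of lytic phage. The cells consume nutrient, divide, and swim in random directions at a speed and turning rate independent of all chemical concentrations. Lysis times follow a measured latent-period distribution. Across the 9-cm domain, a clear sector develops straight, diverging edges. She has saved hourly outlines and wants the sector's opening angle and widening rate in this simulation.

Question 1. When would straight sector edges give a misleading impression?

They can mislead when cells follow an attractant gradient created by their own consumption. Killing leaves extra attractant in the gap, and the flanks steer toward it. A sector that widens across a small dish may then shrink to a thin traveling infection farther out.

Question 2. Can that steering occur here?

It cannot, because these cells swim without regard to any chemical. Leftover nutrient can support growth, but it produces no directed drift. She has no reason to add an attractant field or enlarge the domain in search of chemotactic closure. Ordinary line fitting answers her question.

Question 3. How should she calculate the two quantities?

She should omit the rounded region around the phage spot, fit a line to each edge, and take the angle θ between them. Regressing gap width on time gives the widening rate. For a symmetric sector, this should equal 2u tan(θ/2), where u is the speed at which the gap's endpoints advance along the sector's axis.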